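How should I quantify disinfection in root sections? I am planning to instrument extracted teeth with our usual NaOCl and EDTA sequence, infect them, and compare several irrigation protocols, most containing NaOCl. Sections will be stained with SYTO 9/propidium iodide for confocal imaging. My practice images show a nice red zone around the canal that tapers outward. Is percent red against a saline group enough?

No, because you can get that same picture from a tooth with no bacteria in it. NaOCl breaks down collagen and EDTA adds to the erosion, leaving porous dentin that probably holds dye. Near the canal the matrix between tubules stains, while farther out only the tubule walls do. Percent red can therefore exaggerate killing, and a saline group lacks the treatment damage needed to show by how much.

The first two steps below make the greatest difference.

1. **Keep NaOCl out of preparation.** Instrument with saline, clear the smear layer with sonically activated 17% EDTA for the shortest time that works in a pilot, and wash in ultrapure water. Neutralizing NaOCl afterward does not restore dentin.
2. **Give every protocol to uninfected roots too.** Image them at the same settings, depths and levels as infected ones, and include untreated roots of both kinds. The evidence is mostly qualitative and not independently confirmed, so measure your own background.
3. **Zoom in.** Bacteria lie within tubules, whereas halos and diffuse color suggest matrix. Your criteria should detect almost no killing in uninfected roots. If the two are inseparable, report the confounding and culture instead.
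4. **Measure areas.** Trace the dead-bacteria zone in coronal, middle and apical sections and deduct the lumen. Trace green in infected controls for colonization. Sclerosis makes penetration shallower mesiodistally, so a single depth misleads.
5. **Score survivors.** Draw 16 equal sectors. Divide the number with green bacteria inside the irrigant's reach by the number evaluable. Expect survivors to be common.
6. **Compare matching levels.** Use treatment, level and sclerosis grade as predictors, with a random intercept per tooth. Log-transform skewed areas and fit sector counts as beta-binomial.

Publish extent and survivors side by side, and treat both as exploratory, particularly beyond straight canals and single-species biofilms.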